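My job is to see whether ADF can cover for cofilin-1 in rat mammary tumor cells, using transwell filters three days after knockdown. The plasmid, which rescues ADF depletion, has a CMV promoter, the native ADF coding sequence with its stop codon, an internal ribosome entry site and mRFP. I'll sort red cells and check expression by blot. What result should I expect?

Red fluorescence in a cross-rescue makes me wonder whether I'm really testing the natural protein. Attachments can change interactions, as when a peptide coupled to an antibody makes it stick to cells lacking its receptor. And ADF fused to mRFP can rescue its own knockdown yet fail to replace cofilin-1, falsely suggesting non-redundancy.

But that needs the two to be physically joined. Here translation stops after ADF and starts afresh for mRFP, so ADF carries nothing.

With adequate expression, I expect the raised migration to fall towards normal. I'll use the plasmid as it is, with the usual control, unrescued and cofilin-rescued cells, and read the outcome as native ADF's at that dose.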